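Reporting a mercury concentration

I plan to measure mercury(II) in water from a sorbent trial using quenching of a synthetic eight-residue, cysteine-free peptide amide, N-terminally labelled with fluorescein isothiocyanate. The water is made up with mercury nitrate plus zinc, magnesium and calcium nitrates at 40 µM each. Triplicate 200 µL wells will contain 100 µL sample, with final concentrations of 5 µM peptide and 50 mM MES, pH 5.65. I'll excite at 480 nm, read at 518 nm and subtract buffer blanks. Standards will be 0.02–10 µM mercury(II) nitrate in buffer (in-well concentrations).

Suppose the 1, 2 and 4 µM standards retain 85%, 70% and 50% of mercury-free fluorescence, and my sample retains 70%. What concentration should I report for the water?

Mercury(II) bound to the peptide quenches the nearby fluorescein, so the fraction of fluorescence remaining reflects the mercury concentration in the well. A sample can be read against standards in buffer provided that its other components don't appreciably alter that response.

The difference here is zinc, magnesium and calcium, each at 20 µM in the well. To matter, they would have to quench the dye or occupy a substantial share of the peptide. None is an effective fluorescein quencher, and calcium and magnesium bind ordinary short peptides far too weakly at this concentration. Zinc is the most plausible competitor, but there is no cysteine, and any histidines will be largely protonated at pH 5.65, so it should bind little. The 50 mM MES also holds samples and standards at the same pH.

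Your sample matches the 2 µM standard, and you diluted it twofold by putting 100 µL into a 200 µL well. **Report about 4 µM mercury(II) in the water, or 0.8 mg/L.**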